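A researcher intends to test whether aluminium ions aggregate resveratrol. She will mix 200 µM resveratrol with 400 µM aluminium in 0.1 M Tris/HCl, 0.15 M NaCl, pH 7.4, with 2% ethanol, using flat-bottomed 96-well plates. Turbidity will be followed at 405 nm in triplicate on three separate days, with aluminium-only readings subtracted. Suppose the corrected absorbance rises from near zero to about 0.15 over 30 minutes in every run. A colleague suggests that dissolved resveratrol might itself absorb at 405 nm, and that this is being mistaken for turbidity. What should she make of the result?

I'll start with how strongly dissolved resveratrol would have to absorb. At 200 µM and a path of roughly 0.5 cm, a reading of 0.15 needs an extinction coefficient near 1,500 per molar per centimetre. Its strong band lies around 305 to 320 nm and has essentially vanished by 405 nm. It would also absorb from the first reading, whereas this signal starts near zero. Coloured products could grow in, but oxidation at pH 7.4 generally takes hours to days, and resveratrol lacks the adjacent hydroxyls that favour strong aluminium chelation.

Is there enough material to scatter that much? I get about 46 µg/mL of resveratrol, which is sufficient if a good fraction forms submicron particles. That is near its aqueous solubility, so some could separate unaided, although slight supersaturation with 2% ethanol is unlikely to shed so much in 30 minutes.

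The aluminium, meanwhile, far exceeds its solubility of a few micromolar and will rapidly form up to roughly 30 µg/mL of hydroxide. The blank removes that material's own scattering, so the excess requires resveratrol, though the particles may well contain both.

I would read the rise as real turbidity, most likely from resveratrol aggregating with hydrolysed aluminium, and set aside the colleague's explanation. A resveratrol-only well would confirm the dependence on aluminium, and loss of the supernatant's 306 nm absorbance after centrifugation would confirm that resveratrol is in the particles. The turbidity alone does not establish a defined complex with free aluminium ions.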